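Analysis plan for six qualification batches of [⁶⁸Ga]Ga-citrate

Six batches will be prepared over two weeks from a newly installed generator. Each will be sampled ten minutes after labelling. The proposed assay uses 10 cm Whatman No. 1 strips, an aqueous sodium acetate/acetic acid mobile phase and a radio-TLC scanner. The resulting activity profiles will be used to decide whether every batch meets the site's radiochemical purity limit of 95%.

Generator eluate and product will be chromatographed on separate strips before any batch is assessed, using the routine paper, buffer and spotting procedure. In this system, uncomplexed ⁶⁸Ga can form a second, fast peak that overlaps Ga-citrate. Integrating batch profiles alone could then qualify an impure preparation. Because findings vary among laboratories, these local controls will determine the assay.

Paper will be retained if the eluate profile shows no activity in the product region. Any activity there will trigger a change to iTLC-SG, with a mobile phase of 1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water. Both controls will then be repeated. Free gallium runs at approximately Rf 0.1 and product at approximately 0.9, so the integration boundary will lie between the observed control peaks, near 0.5.

Percentage purity will be calculated as 100 × product counts / total strip counts. Qualification will be granted on this criterion if all six batches reach 95% in the system selected by the controls.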